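A weak antibacterial response in cattle neutrophils is easily blamed on the cow. If the blood spent the day refrigerated, however, these white cells had already begun to die in the tube, and fresh ones would have performed better.

A low platelet count is just as easily blamed on the patient. In citrated blood left rotating for hours, platelets gather into clumps and escape counting. Both readings record what happened after collection, in samples that were never inert.

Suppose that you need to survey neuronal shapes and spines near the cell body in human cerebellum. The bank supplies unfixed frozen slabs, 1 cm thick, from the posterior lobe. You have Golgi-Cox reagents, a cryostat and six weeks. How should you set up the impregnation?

Any slow step on still-reactive material erodes what you hope to measure. The staining jar corresponds to the blood tube, and self-digestion removes neurons from the count, making healthy tissue look depleted. Prompt processing rescues blood, but impregnation takes weeks, so control its temperature. At room temperature, thawed brain yields roughly a quarter of the neurons seen near 0 °C.

1. Chill a solution of 1% each mercuric chloride, potassium dichromate and potassium chromate.
2. Trim barely thawed tissue to 3 mm and immerse it promptly.
3. Keep it dark in ice water, renewing the chilled solution on days 1, 8, 15, 22 and 28.
4. Remove it on day 30, accepting shorter visible dendrites for more neurons and spines.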